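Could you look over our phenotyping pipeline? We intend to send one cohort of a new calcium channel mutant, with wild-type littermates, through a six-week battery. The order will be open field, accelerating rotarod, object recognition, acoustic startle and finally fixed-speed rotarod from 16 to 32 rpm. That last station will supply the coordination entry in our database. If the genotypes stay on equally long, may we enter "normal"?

Add a final station with two trials at 10 rpm, each capped at 5 minutes, on a rod that changes direction roughly every 15 seconds. Your battery delivers experienced mice to the fixed-speed test. Experienced Pgc1α SINE knockouts keep up with equally trained controls at all its speeds while still showing impairment on an unfamiliar reversing rod. Whether other lines do this is unsettled, so start here and check yours by comparing the two tasks at the same age. List prior sessions beside any null, and enter "normal" only if the mutants also pass the new station.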